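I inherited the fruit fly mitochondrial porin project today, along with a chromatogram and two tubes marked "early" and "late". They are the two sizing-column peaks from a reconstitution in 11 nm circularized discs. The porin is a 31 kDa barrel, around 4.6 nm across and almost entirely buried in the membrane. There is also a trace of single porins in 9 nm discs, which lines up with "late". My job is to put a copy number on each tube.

These peaks arise because assembly traps different numbers of porins inside belts of identical length, and lipid fills whatever space remains. A lone porin sits in a broad, well-filled disc. A second porin takes the place of lipid, so I cannot assume it makes anything bigger.

How tight is it here? Two barrels measure 9.2 nm against roughly 9 nm of bilayer, which suggests an oval. I'll count lipids with N = 2(A − nP)/a, using 64 nm² inside the belt, 17 nm² for each of the n porins with its pore, and 0.6 nm² per lipid. That gives around 155 for one copy and at most about 100 for two. Nothing protrudes to make up the loss.

I'll pencil in one copy for "early" and two for "late". The 9 nm trace tempted me, but a compact pair could land in exactly that position, and I haven't checked those discs' true diameter either.

This order is hardly an established rule, so the tubes stay separate until I have counted barrels in cryo-EM averages from both.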